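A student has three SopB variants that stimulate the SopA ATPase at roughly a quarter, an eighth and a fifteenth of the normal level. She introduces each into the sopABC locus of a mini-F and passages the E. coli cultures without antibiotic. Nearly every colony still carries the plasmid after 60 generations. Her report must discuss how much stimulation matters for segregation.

**1. Most people would first swap in a constitutive promoter to rule out compensation by autoregulation. Would that settle the matter?**

No. The genes would still sit beside sopC, an arrangement that can conceal large defects. More efficient local loading of protein is one possible reason, but the cause is unresolved.

**2. Which experiment would separate her variants?**

She should express each sopAB operon from a compatible low-copy vector, alongside a test plasmid with sopC but no sop genes or killing system. After adjusting expression so that wild type gives full stability while empty vector does not, she selects only for the supply vector. Loss over n generations is L = 1 − (Fₙ/F₀)^(1/n) per generation, where F is the fraction carrying the test plasmid. Barely visible differences can become hundreds-fold.

**3. What may she conclude if loss rises?**

Provided protein levels, copy number, binding and self-association are normal, weak stimulation impairs partition under sensitized conditions. Her original result shows what the native locus tolerates, so she reports both. Neither defines a minimum activity in cells.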